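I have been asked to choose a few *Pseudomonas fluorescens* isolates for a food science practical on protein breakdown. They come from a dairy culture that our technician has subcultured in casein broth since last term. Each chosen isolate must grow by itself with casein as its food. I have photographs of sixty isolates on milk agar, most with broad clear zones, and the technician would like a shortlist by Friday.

Clearing only tells me that an isolate cuts casein. In *P. aeruginosa*, rpoS mutants clear milk yet depend on their neighbours' secreted aminopeptidase, and can reach a quarter of an evolved population. They are detected by failure to grow on N-acetyl-L-glutamate as the sole nitrogen source. I'll try that screen, first checking that our ancestor passes, but it is unvalidated in this species. My deciding test will therefore be growth alone on casein, measured by viable counts against the ancestor. Even the isolates with the broadest zones must pass.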